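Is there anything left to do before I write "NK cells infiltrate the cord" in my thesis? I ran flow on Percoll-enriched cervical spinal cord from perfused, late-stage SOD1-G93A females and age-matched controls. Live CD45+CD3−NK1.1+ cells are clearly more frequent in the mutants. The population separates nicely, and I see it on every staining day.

Most people would repeat the stain with Fc block and an isotype control. Your population could pass both tests and still be largely myeloid. At this stage, microglia and CD45-high F4/80+ cells can be NK1.1-positive, and the microglia boost transcription of Klrb1c, so your antibody may be binding its proper target. That could account for your whole increase, which makes even "innate lymphoid cells" an overclaim.

Rerun with CX3CR1, F4/80, CD11b, NKp46, CD49b and CD49a added, and change your gating order. Start with CD45 against CX3CR1 to fence off microglia and macrophages. Take the CD45-high CX3CR1− cells, remove F4/80+ events, and only then count CD3−NK1.1+NKp46+CD49b+ cells. CD49a flags type 1 innate lymphoid cells. Leave CD11b out of any dump channel, as mature NK cells have it.

The evidence here is modest, and others have reported real infiltration, so overlay your original gate on that first plot and see for yourself. Back up any surviving increase with NKp46 staining in sections.

If you can't rerun, write that "CD45+CD3−NK1.1+ cells were more frequent, but may include microglia, macrophages and other innate lymphoid cells."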